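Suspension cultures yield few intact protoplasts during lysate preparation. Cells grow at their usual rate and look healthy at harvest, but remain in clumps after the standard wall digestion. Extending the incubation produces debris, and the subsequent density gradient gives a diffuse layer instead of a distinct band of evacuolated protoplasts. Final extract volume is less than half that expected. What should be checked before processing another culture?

Check the wall-digesting enzymes first. Healthy cells that stay clumped suggest weak activity, particularly of the pectinase that separates them. Longer digestion then damages the protoplasts already released, and cells with residual wall evacuolate poorly, which would explain the diffuse band. Look for a changed lot, an old or repeatedly thawed stock, or a dilution error.

Next, check the digestion conditions. Too much biomass per volume, or the wrong pH or temperature, gives the same picture, so measure packed cell volume and remake the buffer, usually at pH 5 to 6. Confirm the osmoticum too, typically around 0.4 to 0.7 M mannitol or sorbitol depending on the protocol. Finally, harvest in exponential phase, usually day three or four for BY-2, because older walls resist digestion even when cells look healthy.

To separate these, digest 1 mL portions of one culture with current or fresh enzymes in current or fresh buffer, plus one with half the cells. Examine them every 30 minutes. Persistent clumps call for more pectinase, separate but elongated cells for more cellulase, and bursting for more osmoticum or gentler shaking. If all digest poorly, try a younger culture or a backup line.

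Scale up once roughly 90% are single spheres, handling them with wide-bore pipettes. If good protoplasts still band diffusely, remake the gradient solutions, reduce the load and centrifuge with the brake off.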